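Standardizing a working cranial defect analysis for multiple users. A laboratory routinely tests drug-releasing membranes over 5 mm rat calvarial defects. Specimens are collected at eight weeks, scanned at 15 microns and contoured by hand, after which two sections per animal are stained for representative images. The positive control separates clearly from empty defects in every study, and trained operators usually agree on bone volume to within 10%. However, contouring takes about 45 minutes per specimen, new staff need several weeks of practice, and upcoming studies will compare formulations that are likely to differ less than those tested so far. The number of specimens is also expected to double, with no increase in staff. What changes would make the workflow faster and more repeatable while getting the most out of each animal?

Replace hand contouring with a fixed cylinder and scripted analysis. The model already works, and this should cut hands-on time to roughly 5 to 10 minutes.

1. Align each scan to the plane of the skull and center a 5 mm cylinder on the original rim. Fix its height to capture the repair, and report bone above the membrane separately.
2. Keep 15 micron scans, with identical settings, filtering and a phantom-calibrated threshold. Scan a membrane alone to check that it does not register as bone.
3. Make bone volume the primary outcome. Automatically export mineral density, percentage closure and volume in the central 3 mm, which distinguishes central repair from rim growth.
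4. Validate on 20 to 30 archived scans with three blinded operators. Check bias against manual results and aim for agreement within 5%. Reuse these scans for training.
5. Take sections through the CT-defined center and quantify bridging, residual membrane and inflammation. Add fluorochrome labels if you can section undecalcified tissue.
6. Power studies from historical variation, randomize within surgeon and day, and include a drug-free membrane. Animal variation will probably limit sensitivity more than contouring does.

If formulations differ mainly in release timing, add a live scan at four weeks. Reserve machine-learning segmentation for materials that thresholding cannot separate from bone.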